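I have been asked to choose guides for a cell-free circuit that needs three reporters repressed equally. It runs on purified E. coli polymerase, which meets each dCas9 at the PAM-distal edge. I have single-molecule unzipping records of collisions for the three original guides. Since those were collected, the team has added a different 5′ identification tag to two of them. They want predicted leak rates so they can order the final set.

I cannot carry the old rates over to the tagged guides. First I need to check what each tag can pair with. If it dangles, I expect more leak, because polymerase rezips the bubble from that end and a free tail probably helps the RNA–DNA hybrid start peeling. Saturating the sites will not stop eviction. Tagging all three would not guarantee a match either, since the effects of tail length and structure are unknown.

I will recommend dropping the tags. Where a block needs tightening, I will try a six- or seven-base inverted repeat that pairs with the displaced DNA strand, bridging the bubble.

Before predicting anything, I will measure plain, tagged and bridging versions at fixed chase time and GreB. From the bare or passed templates I will subtract those explained by missing or spontaneously lost proteins, then divide by the fraction that actually collided. Resolving a ten-point gap takes roughly 400 collisions per guide.

The tail evidence is slim, so I will confirm the final set by bulk run-off.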